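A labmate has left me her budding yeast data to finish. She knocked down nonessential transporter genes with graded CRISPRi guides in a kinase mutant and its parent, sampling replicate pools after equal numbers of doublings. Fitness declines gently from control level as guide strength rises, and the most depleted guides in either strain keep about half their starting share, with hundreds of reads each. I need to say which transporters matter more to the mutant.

Could averaging across strengths hide anything? It does when a gene is so sensitive that both strains bottom out early, leaving only the weakest guides to tell them apart. That calls for an additional comparison at zero strength. These curves slope gently from control level and never approach a floor, so differences can show across the range. I'll use the ordinary area score, averaging fitted mutant-minus-parent log2 fitness over strengths 0 to 1, and list the transporters whose paired bootstrap 95% intervals fall wholly below zero.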